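A yeast geneticist would naturally assume that a control carrying the same mutation is the fairest one. When DNA binding is mapped with a protein tethered to a nuclease, that control is untethered nuclease. Yet the mutation can make it more abundant and its signal stronger, so dividing by it suggests a loss of binding that never occurred.

A microscopist may equally trust the calcium indicator Fura-2 to correct itself, because its brightness under one wavelength is divided by that under another. If the two dim at different speeds, steady calcium appears to change. Both workers rely on a comparator that has a response of its own.

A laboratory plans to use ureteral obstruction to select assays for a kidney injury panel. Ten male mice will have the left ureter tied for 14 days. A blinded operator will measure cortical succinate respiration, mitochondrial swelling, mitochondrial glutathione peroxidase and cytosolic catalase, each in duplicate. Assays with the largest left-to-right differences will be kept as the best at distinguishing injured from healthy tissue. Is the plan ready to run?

Here too, the comparator is exposed to the intervention. Changes that it shares are subtracted away, and changes peculiar to it appear, reversed, in the result. The right kidney experiences the injured mouse's circulation much as the free nuclease experiences the mutant cell, and like the second wavelength it can follow its own course. On the limited evidence available, its succinate respiration and swelling-assay absorbance fall, while both antioxidant enzymes can rise on that side alone. The laboratory could discard two useful assays and keep two that reflect compensation.

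The plan is not ready, because similar kidneys may both be affected. Add sham-operated mice, collected at 14 days, and process all three kidney groups together at equal protein concentration. For every assay, estimate the three contrasts with confidence intervals, since a normal contralateral value in one says little about another. Select the panel by how well it separates obstructed from sham.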